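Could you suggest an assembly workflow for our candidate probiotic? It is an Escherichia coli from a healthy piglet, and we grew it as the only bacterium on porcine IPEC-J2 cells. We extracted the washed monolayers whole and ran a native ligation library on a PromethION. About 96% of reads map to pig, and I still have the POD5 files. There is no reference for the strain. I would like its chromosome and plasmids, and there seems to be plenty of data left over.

Much of that remaining 4% could still be pig, including repeats that would form spurious plasmids and fragment your assembly. Pick out the bacterial reads by their Dam methylation, which pig DNA lacks.

1. Reprocess the POD5 files with the appropriate 6-methyladenine model, staying in BAM to preserve MM and ML tags.
2. Map to the fullest pig assembly, mitochondria included.
3. Score each read as the methylated fraction of its confidently called Dam sites, using above 0.8 for methylated and below 0.2 for unmethylated.
4. Keep unmapped reads scoring at least 0.5 across three or more sites. Tune this so that your mapped pig reads almost never pass.
5. Divide the kept bases by 5 million to see how much depth you really have. Only then subsample and assemble.
6. Look for a clean graph, the dam gene and methylated plasmids without pig repeats. Pursue missing small plasmids in the discarded reads and by PCR.

This approach has had little validation, so also assemble all unmapped reads, plus a random draw as large as your selection, to see whether it helped.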